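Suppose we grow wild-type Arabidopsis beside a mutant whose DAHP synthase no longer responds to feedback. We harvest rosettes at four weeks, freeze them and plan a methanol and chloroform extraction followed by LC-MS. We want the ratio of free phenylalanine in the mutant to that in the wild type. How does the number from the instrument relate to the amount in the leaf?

Let a leaf contain phenylalanine P and arogenate A. If extraction converts a fraction f of the arogenate, we measure P + fA, or 1 + fA/P times the truth.

With unbuffered water, f is about 0.5. A mutant with A = 10P therefore reads sixfold high, while arogenate-poor wild type barely shifts.

To bring f to 0.05 or less, separate phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and resuspend in 80% methanol containing 1 mM NaOH.

Surviving arogenate adds another term by forming phenylalanine ions in the spectrometer. Remove that term with zwitterionic HILIC, integrating only at phenylalanine's retention time.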